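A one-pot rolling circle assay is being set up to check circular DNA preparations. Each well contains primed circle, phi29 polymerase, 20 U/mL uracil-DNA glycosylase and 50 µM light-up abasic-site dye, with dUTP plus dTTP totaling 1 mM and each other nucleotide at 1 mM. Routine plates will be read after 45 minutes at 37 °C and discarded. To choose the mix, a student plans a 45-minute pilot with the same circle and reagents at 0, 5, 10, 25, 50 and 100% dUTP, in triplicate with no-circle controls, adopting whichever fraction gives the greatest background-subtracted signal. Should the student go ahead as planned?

Raising dUTP gives the glycosylase more uracils to remove and the dye more sites to report. What else does it do? Phi29 may extend more slowly with dUTP, and a heavily abasic product is more fragile and may offer the dye a poorer binding environment. The brightest mix could therefore lie well below 100%, but the series spans the whole range and measures the net result directly.

Could the glycosylase destroy the template? Uracil is incorporated into the new strand, while an ordinary thymine-containing circle remains intact on every lap. Excision close to the growing end might interrupt extension, but any resulting loss would appear in the pilot just as it would on a routine plate.

Abasic sites can also break, particularly with heat, alkali or reactive amines. That would matter if the product had to be stored, sized or amplified again. Here it is read at 45 minutes and thrown away, so only breakage within that period counts, and the pilot covers the same period.

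What about the dye? At 50 µM it might inhibit either enzyme or glow weakly on intact DNA. Inhibition is already included because its concentration is the same in the pilot and in use. The 0% wells reveal fluorescence from product made without uracil, while the no-circle controls account for free dye and circle-independent background. Nucleotides also bind magnesium, but holding dUTP plus dTTP at 1 mM keeps that burden essentially constant across the series.

Is the greatest subtracted signal the right thing to select? It need not identify the mix that makes the most DNA, but the assay's job is to give a clear signal when circle is present. The same circle, reagents and endpoint are being used, so no extrapolation is hidden in the choice. Triplicates will show the scatter, and if neighboring fractions are indistinguishable, either will serve.

The student should go ahead as planned.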